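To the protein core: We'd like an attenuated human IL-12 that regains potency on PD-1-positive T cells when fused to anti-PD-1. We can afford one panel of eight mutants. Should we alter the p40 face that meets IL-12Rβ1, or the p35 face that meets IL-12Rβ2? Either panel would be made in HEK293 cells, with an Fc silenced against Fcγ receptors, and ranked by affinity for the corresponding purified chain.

Reply: Most people would first worry about Fcγ receptors pulling the fusion onto bystanders, but your silenced Fc addresses that.

Our concern is ranking against a single component of a larger complex. In the complete structure, neighbouring parts can hold on to a molecule that seems badly impaired without them. One mutant of the protease matriptase looks dead when its partner is supplied in solution, yet signals well when that partner is membrane-anchored, probably because sharing a surface compensates for its weakness.

Similarly, a p35 mutant can bind purified IL-12Rβ2 poorly and still bind cells well, probably because p40 captures the cell through IL-12Rβ1. You would count it a success, then find that a second anchor adds almost nothing. A p40 mutant that has lost cell binding can be strongly rescued, although the evidence covers few designs.

Order the p40 panel, and let loss of binding to intact cells decide the ranking. Before attaching anti-PD-1, we'll titrate mutants and wild type from 10 pM to 1 µM on cells with both chains, detect the Fc by flow cytometry, subtract receptor-negative background and confirm on activated T cells. Advance those that bind poorly but still signal at high concentrations. Then compare targeted and irrelevant-antibody fusions, looking for an EC50 advantage that disappears on PD-1-negative cells.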